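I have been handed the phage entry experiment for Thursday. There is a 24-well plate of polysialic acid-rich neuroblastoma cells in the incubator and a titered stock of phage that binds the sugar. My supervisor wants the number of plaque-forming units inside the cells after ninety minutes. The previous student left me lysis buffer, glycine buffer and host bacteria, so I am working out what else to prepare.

Anything still stuck outside will make plaques too. Acidic glycine could hurt my cells without clearing it, and a protease would only inactivate some. What I need is free polysialic acid to outcompete the cell surface.

After rinsing, I will use 1 mg/mL in fresh medium for three five-minute rounds at 37 °C, followed by five PBS washes. I must also double my wells, so that each lysed sample has an identically handled, unlysed twin. My answer is lysed PFU minus twin PFU. If the twins run high, I will repeat with more rounds.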